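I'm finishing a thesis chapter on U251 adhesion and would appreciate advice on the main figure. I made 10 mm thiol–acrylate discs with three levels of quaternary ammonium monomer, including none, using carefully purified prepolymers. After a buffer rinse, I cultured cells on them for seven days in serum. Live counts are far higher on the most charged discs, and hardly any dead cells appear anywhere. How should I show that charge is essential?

Calling charge essential now could mistake a preparation effect for a biological requirement. Cured gels may retain inhibitory residues that strong charge offsets. Your dead stain cannot exclude this, since cells that never attach are washed off.

Build the figure around rinsed versus dialyzed gels. For each composition, dialyze finished discs in abundant water for several days, refreshing it daily. Follow with one hour in 70% ethanol, and add an undialyzed ethanol control. Wash all groups three times with sterile PBS, hold them in medium for an hour at 37°C, and seed them together, including plastic wells.

Take an attachment count within hours, then measure live density and spreading on days 3 and 7. Plot charged-to-neutral ratios for each preparation and test the interaction with two-way ANOVA on biological replicates. Confirm that stiffness and swelling have held.

Neutral gels may improve enough to erase even a tenfold gap, although support comes from a narrow range of conditions. Until you have checked, limit your claim to the gels as prepared.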